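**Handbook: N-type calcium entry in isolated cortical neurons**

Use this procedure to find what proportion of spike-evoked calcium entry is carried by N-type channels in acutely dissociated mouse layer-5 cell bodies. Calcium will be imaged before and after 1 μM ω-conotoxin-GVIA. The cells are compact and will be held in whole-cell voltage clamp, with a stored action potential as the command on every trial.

Subtracting the blocked signal from the control goes wrong when a drug changes the spike itself. That happens in freely firing layer-5 neurons in young mouse slices, where N-type block removes BK activation, widens the proximal apical spike and increases its calcium signal. Reports from other labs and other dendrites differ, so for slice work, check the spike wherever you image.

Here the amplifier imposes the waveform. Losing BK current cannot broaden a commanded spike in a well-clamped cell, and the toxin is selective, so the standard calculation applies.

1. Compensate series resistance and monitor it as usual. Discard cells whose access deteriorates, because the membrane must follow the command faithfully.
2. Wait for a low-affinity indicator to equilibrate. A changing dye concentration or a saturated dye would distort the proportion you measure.
3. Deliver the command several times, allowing calcium to recover between trials. Average the background-corrected ΔF/F amplitudes to obtain a stable control value, C.
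4. Apply the conotoxin until the response reaches a plateau, since incomplete block would underestimate the contribution.
5. Repeat the trials with identical illumination and holding potential to obtain the blocked value, D. The holding potential matters because it sets how many channels are available to open.
6. Run vehicle cells for the same duration. Calcium currents run down during whole-cell recording, and that loss should not be credited to the toxin. Divide D by the fraction of signal that vehicle cells retain.
7. Compute (C − D)/C for each cell using the corrected D, then summarize across cells. Using each cell as its own reference limits the effect of differences in size and loading.

Omit iberiotoxin pretreatment, and record the result as the approximate N-type share of somatic calcium entry for this waveform.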